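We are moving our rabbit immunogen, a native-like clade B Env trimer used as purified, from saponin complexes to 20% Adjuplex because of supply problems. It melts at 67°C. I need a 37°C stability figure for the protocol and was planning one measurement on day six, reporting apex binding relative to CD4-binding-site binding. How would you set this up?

Plan for complete loss before day six. Saponin preserves about half the binding for a week, but carbomer-lecithin adjuvants such as Adjuplex can leave none detectable within three days, even for thermostable unfixed trimers. Both your signals fall together, so their ratio conceals the damage.

Sample at 0, 2, 6, 12, 24, 48 and 72 hours. Report each antibody as 100 × current response / untreated starting response, and confirm on native gels. The evidence is limited to a few trimers, so let this pilot supply your figure.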